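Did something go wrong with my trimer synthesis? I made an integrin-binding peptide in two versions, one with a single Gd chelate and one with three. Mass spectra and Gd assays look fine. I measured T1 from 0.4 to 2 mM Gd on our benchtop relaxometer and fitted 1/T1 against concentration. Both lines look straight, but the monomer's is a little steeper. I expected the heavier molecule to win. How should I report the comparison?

Your trimer may be fine. When a monomer matches or beats its multimer per Gd, suspect that the monomer is clustering. Clusters tumble slowly and can raise relaxivity around twofold, enough to reverse a ranking, while a fivefold concentration range still looks linear. Flexible linkers can also leave a trimer with little benefit from its mass.

Rerun both compounds at 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd, if they dissolve. For every tube, subtract the buffer's 1/T1 from the sample's, in s⁻¹, and divide by that tube's Gd concentration. Graph these r1 values against log concentration with error bars. Repeat the buffer and the low tubes, since a wrong blank produces a false trend proportional to 1/c.

Quote a single relaxivity only for a compound whose values stay level. Otherwise, show the curve and label each number with its concentration. For a scarce receptor, compare the dilute values, multiplying the trimer's by three to get relaxivity per molecule.

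Clustering has been inferred for only a few probes. A hump near 40 MHz in a concentrated sample's field profile would support it for yours.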